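Why might a diseased brain earn a normal scan score? Some dopamine transporter analyses resize each brain, then average a set number of the striatum's brightest voxels. Resizing leaves small-headed patients with disproportionately large striata, so the sample covers just the intense centre. An irrelevant trait can thus make up the points that a real shortfall loses.

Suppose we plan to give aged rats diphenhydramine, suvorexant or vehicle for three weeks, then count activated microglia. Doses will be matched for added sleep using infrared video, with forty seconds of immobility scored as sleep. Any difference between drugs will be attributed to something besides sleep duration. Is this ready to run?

Here too, a trait other than the target can supply points and hide a gap.

| Scan | Rat study |
|---|---|
| True binding | True sleep |
| Brightest-voxel score | Immobile time |
| Small head | Stillness while awake |
| Disease missed | Shorter sleep missed |

In mice, piezoelectric cages can overstate sleep especially under the sedating antihistamine doxepin, probably by counting quiet wakefulness. For video, rats and diphenhydramine, this is only a suspicion, but it could make a benefit of longer sleep look independent of sleep.

Matched immobility, like matched piezo sleep, cannot exclude duration, and no geometric correction is available here. First record EEG/EMG alongside video in a subset under every treatment. Calculate video minus EEG sleep for light and dark phases separately, and match doses on EEG total and NREM sleep.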